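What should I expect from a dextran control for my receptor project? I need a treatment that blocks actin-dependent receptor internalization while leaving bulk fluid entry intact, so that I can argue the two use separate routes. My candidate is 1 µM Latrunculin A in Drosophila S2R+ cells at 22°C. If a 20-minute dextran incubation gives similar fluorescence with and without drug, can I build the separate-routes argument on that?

Run a 1-minute dextran pulse alongside the long one before making that argument. Use 1–2 mg/mL dextran and hold total drug exposure at 30 minutes, including the pulse.

Expect the short pulse to show entry down by half or more. In these cells Latrunculin A also inhibits fluid exit, so retained dextran offsets the entry defect and longer incubations can look normal. Your control would then wrongly suggest that fluid entry was spared.

If the early deficit fades, chase preloaded cells in drug or vehicle to check efflux, and drop this treatment as evidence for separate routes.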